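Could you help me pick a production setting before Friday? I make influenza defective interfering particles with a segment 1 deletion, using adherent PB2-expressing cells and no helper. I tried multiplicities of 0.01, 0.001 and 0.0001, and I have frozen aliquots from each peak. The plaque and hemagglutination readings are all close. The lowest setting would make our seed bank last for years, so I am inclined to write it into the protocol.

Choosing now could lock in a product that counts normally but suppresses virus over tenfold less. Your cells make PB2, so neither reading depends on the interfering segment, and particles without it probably take over when co-infection is rare.

Thaw all three harvests. Measure the deletion junction by replicate RT-qPCR, and express it relative to the mean of segments 5 and 8. Then challenge non-complementing cells at 0.01 alongside each harvest, and count released infectious virus on non-complementing cells. Economize on seed only as far as suppression holds, with RNA content and titer supporting the choice.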